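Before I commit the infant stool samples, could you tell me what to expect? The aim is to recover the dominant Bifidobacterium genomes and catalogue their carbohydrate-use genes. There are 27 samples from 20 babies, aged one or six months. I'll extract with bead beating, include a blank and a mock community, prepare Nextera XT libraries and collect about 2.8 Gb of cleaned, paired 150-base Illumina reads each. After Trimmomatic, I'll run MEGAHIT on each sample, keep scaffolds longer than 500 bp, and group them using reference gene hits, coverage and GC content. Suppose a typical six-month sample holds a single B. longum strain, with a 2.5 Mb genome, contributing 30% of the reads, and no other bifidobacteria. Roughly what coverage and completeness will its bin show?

I get 0.84 Gb from 30% of 2.8 Gb, or about 5.6 million reads. Spread over 2.5 Mb, that is roughly 340-fold coverage, against the 20- to 30-fold needed for good assembly.

Could Nextera XT bias leave holes? B. longum is about 60% GC, and tagmentation and PCR will make coverage uneven, but a region would need to fall more than tenfold below average to be threatened. I expect few to do so. Even if duplicates and overlapping mates halved the independent coverage, about 170-fold would remain.

What extra depth cannot fix is repeats longer than the inserts. I expect rRNA operons and insertion sequences to collapse or break contigs, and some plasmid or prophage pieces to be misbinned. Together these are probably a few percent of the genome. With one strain and no other bifidobacteria, there is little to confuse assembly or binning, and contigs tens of kilobases long will lose little to the 500 bp cutoff.

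So I would expect about 340-fold mean coverage and roughly 95–99% completeness by marker genes, with low contamination, in tens to perhaps a hundred or so contigs. That should capture nearly all the carbohydrate-use genes, and I would go ahead.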